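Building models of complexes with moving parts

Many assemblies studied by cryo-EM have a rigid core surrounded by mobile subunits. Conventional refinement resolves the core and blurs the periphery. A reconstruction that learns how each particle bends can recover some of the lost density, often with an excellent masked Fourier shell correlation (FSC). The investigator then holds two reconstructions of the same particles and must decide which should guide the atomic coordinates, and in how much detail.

The decision depends chiefly on the unmasked FSC. Because one deformation model serves both half-maps, it may introduce noise on which they agree. A tight mask conceals this agreement when it lies mainly in the solvent. Noise substitution corrects a different effect, the correlation created by masking itself.

Begin with a conventional, gold-standard focused refinement of the same particles as a control. From the unfiltered half-maps of each reconstruction, compute one curve without a mask and one with a common tight mask. For Fourier coefficients F₁ and F₂, summed within a shell,

FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²).

Follow the unmasked curves to Nyquist. A normal one decays sooner than its masked counterpart and remains near zero. A high-frequency plateau, bump or rise that the control lacks suggests overfitting, and its onset should be recorded. A feature present in both points to a common cause, such as duplicated particles. Next, compare local resolution and density in the core and in each mobile region.

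When the unmasked curve is normal and the density improves, the flexible map may be used for refinement to its local resolution. When the curve is suspect, detail at or finer than the onset should be distrusted, regardless of the masked resolution. Reserve the flexible map for mobile regions resolved at clearly coarser resolution, and low-pass filter it to their local resolution or slightly coarser. Fit known or predicted structures under distance restraints, without interpreting side chains. Then refine the complete model against the conventional map, retaining reference restraints.

Validate by inspecting helices in the filtered density and computing the model-map FSC against the conventional map. Publish both half-map curves and identify the map supporting each region.

This artifact does not always occur, and its frequency, cause and effect on protein density are unsettled. Its absence does not prove a map unbiased.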